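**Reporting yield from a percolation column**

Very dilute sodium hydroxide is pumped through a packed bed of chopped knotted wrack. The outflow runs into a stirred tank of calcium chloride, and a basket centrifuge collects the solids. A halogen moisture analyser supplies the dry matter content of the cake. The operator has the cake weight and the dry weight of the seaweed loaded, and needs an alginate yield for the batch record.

Operators usually enter dry cake as alginate, but after weak alkali it may be mostly other material, with fucose outweighing mannuronic acid. The entry could be severalfold too high, possibly tenfold or worse. Data are limited, so check your own cake. Hydrolyse it alongside an alginate standard and quantify its sugars by anion-exchange chromatography. Yield (%) is 100 × dry cake mass × 0.907 × the recovery-corrected mannuronic plus guluronic acid fraction ÷ dry feed mass. Alginate can leave in the centrifuge liquid, so assay its ethanol precipitate too. Identify both products by composition.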